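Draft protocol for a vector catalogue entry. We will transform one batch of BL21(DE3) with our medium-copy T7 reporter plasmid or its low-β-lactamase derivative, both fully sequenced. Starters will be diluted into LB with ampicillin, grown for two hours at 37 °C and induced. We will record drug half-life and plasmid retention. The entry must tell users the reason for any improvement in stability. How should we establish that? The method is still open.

Comments: Stray backbone mutations would be most reviewers' first thought, but full sequencing covers those.

Even a clean edit can have more than one consequence, however, and observing one of them doesn't show that it produced the benefit. The test is to disable that route and see whether the benefit remains.

This derivative destroys ampicillin more slowly and also makes less protein. With only half-lives in hand, the entry would advertise prolonged selection, and users working without antibiotics would pass it over. In fact, such vectors keep essentially the same advantage in induced, ampicillin-free cultures, probably owing to lighter burden. Make no claim about selection until you have done the following.

1. Grow each plasmid in four conditions: ampicillin alone, inducer alone, both and neither.
2. Sample at induction, every few hours and overnight.
3. Divide selective by plain colony counts, at a dose that kills the host but lets carriers plate fully. The derivative may need 20 µg/mL.
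4. Subtract the parent's retention from the derivative's, separately with and without ampicillin.
5. If the gain falls without drug, state that selection contributes. If it is similar, write "independent of selection, probably through reduced marker burden", and list drug stability separately.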